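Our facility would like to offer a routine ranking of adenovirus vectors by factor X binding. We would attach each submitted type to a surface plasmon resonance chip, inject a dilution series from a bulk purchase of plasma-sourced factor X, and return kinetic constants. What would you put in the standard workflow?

Run GGACK-treated and mock-treated factor X on every submitted type before ranking anything. Use 125 µM inhibitor for 30 minutes on ice, dialyze the portions apart, and make replicate injections over unused surfaces.

Plasma-sourced material can perturb readings on particular types, so bulk buying doesn't ensure comparability. Documentation is sparse, and blocking trace factor Xa, a possible culprit, has no established benefit.

Release rankings when both portions give steady, equivalent curves. Withhold them when steady curves conflict or both portions fail. Where treatment alone gives good curves, switch the whole panel to treated protein.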